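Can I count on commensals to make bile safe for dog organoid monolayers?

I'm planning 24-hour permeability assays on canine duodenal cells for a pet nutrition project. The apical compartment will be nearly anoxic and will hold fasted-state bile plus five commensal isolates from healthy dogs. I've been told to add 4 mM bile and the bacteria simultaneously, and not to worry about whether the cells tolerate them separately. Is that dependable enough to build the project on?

Two ingredients that each destroy a monolayer can leave it healthy when given together. Primary human duodenal co-cultures with little apical oxygen behave this way. Leave out the commensals, and 4 mM bile kills most of the cells in a day. Leave out the bile, and the commensals break the barrier. Anyone insisting on separate tolerance would dilute the bile or cut the inoculum and miss the mixture that works.

That is solid for a particular human donor, community and bile mixture over a day without flow. For dog cells and your isolates, it's a reasonable bet that needs one plate to confirm.

Cross 0 and 4 mM bile with and without your isolates, in triplicate, at your assay's oxygen level. After 24 hours, read Lucifer Yellow passage and live/dead staining, as dead layers can appear normal. If the combination does worse than wells given neither, try 0, 2, 4 and 8 mM with bacteria present and choose the passing dose closest to 4. If it matches them, build on 4 mM, however bad the single additions look.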